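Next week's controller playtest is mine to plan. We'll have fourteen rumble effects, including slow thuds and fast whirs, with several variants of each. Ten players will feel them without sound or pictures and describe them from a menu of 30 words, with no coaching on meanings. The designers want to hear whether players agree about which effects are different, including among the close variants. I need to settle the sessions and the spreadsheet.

A quick correlation of word counts could tell the designers that players disagree even if they all draw the same boundaries. One might use "thump" and "whine" for a pair that another calls "kick" and "fizz." Removing each word's baseline wouldn't move those changes into matching columns. This is known from electrical stimulation of nerves, so for rumble motors I'll test whether comparing distances recovers more agreement.

First I need stable proportions. I'll play each effect 20 times per player in pseudorandom order and allow unlimited ticks. I'll discard unfelt trials, along with any effect that a player misses more than a quarter of the time. Each player then gets a table with effects as rows and word proportions as columns. I could reduce each table to the principal components holding 95% of its variance, but I don't have to.

The essential step happens inside each table. For effects a and b, I'll take d(a,b) = √Σₖ(x(a,k) − x(b,k))², with x the table entry and k running over columns. A large change gives a large distance whichever words carry it. Fourteen effects yield 91 unique pairs once I omit the diagonal, whose zeros would agree for free. For every two players, I'll compute Pearson's r over the distances they both have.

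Alongside that, I'll correlate their word proportions. To get chance levels for both measures, I'll repeatedly scramble one player's effect labels and recalculate. Then I'll repeat the comparison within each cluster, since a division between thuds and whirs could account for a high overall value without answering the question about variants.

If words do just as well, either measure will serve. If both sit at chance, split-half reliability is my next stop. If distances beat words and chance only across the full set, I'll tell the designers that players share the main families. If they win within families too, I'll say that players also agree on how the variants differ.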